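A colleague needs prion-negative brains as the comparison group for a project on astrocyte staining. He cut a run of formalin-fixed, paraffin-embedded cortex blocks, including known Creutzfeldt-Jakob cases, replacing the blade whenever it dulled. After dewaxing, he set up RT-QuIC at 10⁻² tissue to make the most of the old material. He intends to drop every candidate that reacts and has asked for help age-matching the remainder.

Age-matching should wait, because this screen could discard perfectly good donors. The shared blade may have moved prions from cases into candidates. In addition, although dewaxed cortex is unlikely to be inhibited at 10⁻², true negatives react at that strength in some laboratories. Another plate would not settle matters: sporadic signals might drop out, but transferred seeds could amplify again.

He should go back to the blocks, discard each exposed surface using a fresh blade, and take sections with a second fresh blade. He also needs dozens of independently established negatives and some strong and weak positives, all with matching processing and formic acid treatment, titrated across 10⁻² to 10⁻⁸. Any negative that reacts should be recut and retested first.

He can then commit to the dilution with the least overlap, starting from 10⁻⁴ tissue, a 1:1,000 dilution of 10% homogenate. Positivity should require at least two of four wells rising and an average peak above the negative mean plus five standard deviations, with that rule checked on other known blocks. Candidates reacting only at heavier loads need immunohistochemistry before he assigns them to a group.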